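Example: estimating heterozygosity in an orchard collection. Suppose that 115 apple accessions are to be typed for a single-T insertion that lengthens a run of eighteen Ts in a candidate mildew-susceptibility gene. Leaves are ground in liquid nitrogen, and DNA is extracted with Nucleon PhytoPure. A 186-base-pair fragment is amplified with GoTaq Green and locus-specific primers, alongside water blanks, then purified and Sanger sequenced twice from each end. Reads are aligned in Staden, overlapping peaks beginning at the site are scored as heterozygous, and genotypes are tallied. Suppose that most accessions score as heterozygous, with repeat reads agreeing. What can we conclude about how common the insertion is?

Your scoring assumes that two sequences in a trace mean two alleles in the tree, so it is worth asking whether any step could create that mixture. Grinding in liquid nitrogen shears DNA, but hardly matters for a 186-base-pair target. Leaf phenolics or carried-over PhytoPure resin could inhibit amplification, but would not shift a trace at one position. Purification removes the primers, nucleotides and GoTaq Green dyes that might disturb sequencing, although it cannot separate products differing by one base.

The polymerase does more than copy. Its extra terminal A is harmless here, but Taq also slips on mononucleotide runs, dropping or adding a repeat unit. This becomes noticeable at roughly eight to ten Ts and is severe at eighteen. Even a homozygous tree will yield a mixture of lengths, such as 16, 17, 18 and 19 Ts, and cycle sequencing adds further slippage. The trace will be clean up to the run and overlap after it, which is exactly your criterion for a heterozygote. Stutter products can rival the true product in abundance, so a simple peak-height cutoff will not rescue the calls.

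Your checks would all look fine. Water blanks detect contamination, while repeat reads reproduce the same stutter. Reverse reads become mixed on the other side of the run, just as they would for a real heterozygous insertion.

You therefore cannot tell how common the insertion is from this tally. Most accessions would score as heterozygous even if none carried it, and true carriers are hidden among them. I would retype by fluorescent fragment sizing with a low-slippage polymerase and fewer cycles, comparing whole stutter profiles with verified 18-T and 19-T templates and a 1:1 mixture. Confirm a subset by PCR-free sequencing before reporting a frequency.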